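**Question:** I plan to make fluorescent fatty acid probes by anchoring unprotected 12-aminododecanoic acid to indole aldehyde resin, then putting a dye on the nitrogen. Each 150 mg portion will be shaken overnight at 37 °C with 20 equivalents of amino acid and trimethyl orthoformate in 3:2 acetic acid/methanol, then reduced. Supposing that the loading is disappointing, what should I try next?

**Best answer:** Look at how the condensation is being pushed forward. You are destroying its water with a reactive substance that spends all night beside both starting materials. An additive like that may not confine itself to water, and whatever it takes from either partner is unavailable to make product.

Here the orthoformate might use up amine or mask the resin's aldehyde as an acetal. Neither explanation is established, but it does give low loading in this mixture. You could easily blame the acetic acid for protonating the amine, and then waste days making an ester, or move to THF or dichloromethane, in which your amino acid barely dissolves.

Keep the solvent and change to a large excess of 3 Å molecular sieves, which give roughly three times the loading, although the margin may vary with chain length. Dissolve the amino acid completely in 7.5 mL of glacial acetic acid, and add it to the resin and 5 g of sieve beads in 5 mL of anhydrous methanol. Shake for 18 hours at 37 °C. Decant the resin from the sieves, rinsing them with the same supernatant. Only then add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol, and stir for 18 hours at room temperature, vented in a hood because hydrogen and HCN can escape.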